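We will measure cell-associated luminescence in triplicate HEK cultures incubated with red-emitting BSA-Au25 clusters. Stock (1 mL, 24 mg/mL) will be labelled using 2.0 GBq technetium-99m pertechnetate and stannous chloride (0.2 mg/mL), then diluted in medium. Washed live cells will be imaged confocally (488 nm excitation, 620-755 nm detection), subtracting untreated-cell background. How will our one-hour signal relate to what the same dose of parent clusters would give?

Consider what a cluster meets in your labelling vial. There is roughly 360 nmol of albumin but only 0.1 nmol of technetium-99m, so even allowing for technetium-99, hardly any clusters acquire a technetium atom. Tin is more plentiful, at up to about three ions per albumin, and could perturb the emitting surface. However, the gold is already largely reduced and sheltered by protein thiolates, while tin(II) tends to hydrolyse, oxidise or bind elsewhere on the protein. Your 135 nm detection window also means that the broad red band would have to move by tens of nanometres to matter, which is unlikely.

While waiting, the stock irradiates itself at roughly 20 Gy per hour. That produces around 10 μM of radicals per hour against 360 μM albumin, which scavenges them, so a short wait leaves most clusters untouched.

After dilution, a cell meets essentially the same albumin-coated particle, binds it and takes it into endosomes over the following minutes. At an illustrative 1 mg/mL, the cell receives roughly 1 Gy or less during the hour, with tens of micromolar tin. That can trigger DNA repair and affect later division, but should scarcely change endocytosis before you wash and image.

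You should therefore expect about the same background-subtracted signal and distribution as from an equal mass of parent clusters in the same medium. Nearly all the light comes from clusters carrying no technetium, so it is a fair measure of cluster association with the cells, though it does not report radiolabel retention.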